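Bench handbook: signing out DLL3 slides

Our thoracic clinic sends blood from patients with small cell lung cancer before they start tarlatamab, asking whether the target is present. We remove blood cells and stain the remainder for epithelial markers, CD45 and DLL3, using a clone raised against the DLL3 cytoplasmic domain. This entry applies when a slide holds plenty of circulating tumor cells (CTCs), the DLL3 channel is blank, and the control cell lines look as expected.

1. Enter "cytoplasmic epitope not detected; tarlatamab binding undetermined." The drug attaches extracellularly, and a splice change in the tail could hide DLL3 from our clone while preserving that attachment. Control lines would still pass, because their splicing is independent of the patient's.
2. Stain a second pretreatment aliquot for the extracellular domain, preferably unpermeabilized. Use an antibody validated with our fixative, ideally sharing the drug's epitope, because that site determines binding.
3. Calculate positive CTCs over total CTCs against healthy donor background. Count CD45-negative, DLL3-only cells, since epithelial markers can be missing. Revalidate any cutoff for the new clone.
4. Amplify and sequence the tail-encoding RNA alongside a positively staining control, because abundance alone does not identify isoforms.
5. Combine the findings. Surface signal plus altered tail splicing points to a false negative, whereas two blank stains plus scant RNA point to low expression in these cells.
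6. Tell the clinic that low scores are generally unfavorable but that this slide alone cannot justify withholding treatment. The splicing mechanism is unproven, and these checks lack clinical validation.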